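A veterinary technician would naturally assume that purified DNA is ready for PCR. Yet extracts of sheep nasal swabs can remain so inhibitory, possibly through background DNA, that tenfold dilution reveals more mycoplasma carriers. Having been through a purification doesn't guarantee that a sample is clean enough.

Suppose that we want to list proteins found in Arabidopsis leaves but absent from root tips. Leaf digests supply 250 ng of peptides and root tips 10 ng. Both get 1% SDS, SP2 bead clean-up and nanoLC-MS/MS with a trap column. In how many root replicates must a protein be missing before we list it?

We too are trusting negatives because a clean-up came first. Our beads correspond to the DNA extraction, and residual SDS, probably, to the inhibitor. Root proteins will go missing reproducibly and be called leaf-specific. Dilution is unattractive, since peptides can't be amplified, but this interference is one that we can simply leave out.

Identical treatment misleads because the tolerable SDS concentration drops with input. At 250 ng even 5% is manageable, whereas at 10 ng, 1% removes about three identifications in four. Use mixed-length polyethylene glycol, which can more than make up for bead losses. Before setting any absence rule, bring both tissues to 10 ng, omit the SDS, and add 0.75 µL of 2% PEG mixture to 14.25 µL of digest ahead of the beads.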